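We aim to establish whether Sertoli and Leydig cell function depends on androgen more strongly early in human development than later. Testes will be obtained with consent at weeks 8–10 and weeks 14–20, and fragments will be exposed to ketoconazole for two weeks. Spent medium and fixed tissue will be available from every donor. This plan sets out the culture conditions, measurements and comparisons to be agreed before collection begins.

Testosterone in medium pooled over 14 days is high enough to show inhibition without gonadotropin support, even in second-trimester explants. Supplying hCG throughout is therefore unnecessary, and it can conceal ketoconazole's effect, possibly by offsetting a partial enzyme block. We could then be studying tissue that never became deficient.

1. All arms will share a base free of hCG and LH: MEMα, 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin.
2. Every donor will contribute to vehicle and 1 µM ketoconazole arms, both with 0.1% DMSO. Only a separate responsiveness arm will contain hCG, at 1 IU/mL.
3. Fragments of 1 mm³ will spend 14 days in 40 µL hanging drops. Medium will be fully replaced every 48 hours and pooled by fragment, which sacrifices information on transient effects.
4. We will quantify testosterone and androstenedione by LC-MS/MS, express suppression as 100 × (1 − treated/mean vehicle value for that fetus), and apply paired tests within age groups.
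5. Further analysis will require confirmed suppression at each age. We anticipate losing about two thirds of testosterone in younger tissue and nearer a third in older tissue. Weak suppression will prompt a dose pilot monitoring cord structure, cleaved PARP and BrdU, since 10 µM may disrupt cords.
6. Secreted INSL3, AMH and inhibin B will be assayed, because normal staining can accompany altered function.
7. An arm with 1 µM flutamide will test specificity. Receptor blockade should lower these hormones in early tissue while leaving testosterone unchanged.

Unchanged hormones in older tissue will not prove insensitivity, as weaker suppression could also explain them. Findings across laboratories are mixed, and masking is poorly documented. Before adopting hCG at any dose, we will compare vehicle and ketoconazole in its presence and absence and require that suppression persists.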